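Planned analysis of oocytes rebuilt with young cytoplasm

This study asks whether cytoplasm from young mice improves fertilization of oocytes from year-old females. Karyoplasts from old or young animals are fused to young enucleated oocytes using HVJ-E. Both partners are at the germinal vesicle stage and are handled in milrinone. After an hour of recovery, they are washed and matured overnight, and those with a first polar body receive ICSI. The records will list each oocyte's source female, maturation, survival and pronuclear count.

Reconstruction will precede ICSI, as is customary. The order deserves a second look when the material transferred is a metaphase II spindle, because pipetting and HVJ-E fusion can push a mature egg into anaphase during a pause before injection. In such work, sperm can be delivered to the intact recipient just before the exchange. That benefit is not consistent between laboratories, so readers extending this plan to mature eggs should test both sequences side by side.

Here, fusion takes place at the germinal vesicle stage under milrinone. Metaphase II arrest is established many hours later, so the manipulation cannot release it. These cells also need to mature before they can be fertilized normally.

We will therefore report maturation per fused oocyte, followed by normal fertilization per injected oocyte and per fused oocyte. Normal fertilization requires two pronuclei and a second polar body. Old and young karyoplasts will be compared in a mixed logistic model, with source female as a random effect. Unreconstructed oocytes of both ages, matured and injected alongside them, will provide the baselines.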